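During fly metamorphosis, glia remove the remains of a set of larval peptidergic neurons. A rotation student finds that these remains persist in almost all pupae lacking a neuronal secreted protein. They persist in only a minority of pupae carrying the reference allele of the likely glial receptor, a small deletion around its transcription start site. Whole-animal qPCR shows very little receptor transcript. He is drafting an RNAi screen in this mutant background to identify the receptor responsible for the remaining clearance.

**Do these data show that another receptor does the remaining work?**

They do not. The deletion spares the coding sequence, and scarce transcript can yield enough protein to clear most debris. Whole-animal RNA says little about protein in glia. Screen hits would also be ambiguous, because weakening either the same pathway or a parallel one can enhance a partial allele.

**What should come before the screen?**

He needs a verified protein null. He should blot pupal nervous systems with wild type and any confirmed null, checking which products the antibody recognizes. If the allele remains doubtful, he should remove the coding region and confirm that the protein is gone. He should then score the frequency and amount of debris in both receptor mutants, the ligand null and wild type together, confirming with another marker and a rescue.

**How does the outcome change his plan?**

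If the new null equals the ligand null, the reason for the screen disappears, although a co-receptor remains possible. If it is still milder, he should screen in the new null background.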